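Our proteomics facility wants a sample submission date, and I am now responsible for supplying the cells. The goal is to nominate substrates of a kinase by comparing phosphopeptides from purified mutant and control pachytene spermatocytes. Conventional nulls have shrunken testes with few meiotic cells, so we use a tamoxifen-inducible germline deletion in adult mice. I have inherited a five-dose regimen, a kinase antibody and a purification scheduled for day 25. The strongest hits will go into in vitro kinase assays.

The first job is to establish when kinase-free pachytene cells are still plentiful, because every substrate call depends on it. These cells could lose the kinase within days without dividing, then die with nothing coming up behind them. By day 25 I might be purifying mostly Cre escapers, in which real substrates would look unchanged.

1. I will fix mutant and tamoxifen-treated control testes on the last dosing day and 2, 4, 6 and 8 days later. The earliest three collections have priority.

2. I will count target cells per tubule section, using peanut agglutinin for staging, SYCP3 with H1t for identity, and TUNEL to place any death. Percentages from spreads cannot substitute for counts.

3. I will score kinase staining separately in zygotene and pachytene. A fainter band in testis lysate might only mean fewer spermatocytes.

4. Multiplying the target count by its kinase-negative fraction gives usable yield. I will purify on the first day that most targets are negative and counts are about normal. Chasing the last positive cells risks losing my material.

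5. Shrinking pachytene numbers with a rebound in the positive share, while zygotene stays negative, would suggest that death or earlier arrest is favoring escapers. Because mice differ, I will check tissue from each donor before pooling cells.

6. I will inspect day 0 zygotene cells for kinase and RPA2 foci. Given the roughly seven days spent in pachytene, retained kinase and normal foci would suggest that changes in late pachytene cells collected early arose during pachytene itself.

I will tell the facility that day 2 is provisional. It is borrowed from limited experience with another gene, and our kinase could be more stable. If my counts stay level while staining continues to fade, I will keep sampling and move the submission back.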